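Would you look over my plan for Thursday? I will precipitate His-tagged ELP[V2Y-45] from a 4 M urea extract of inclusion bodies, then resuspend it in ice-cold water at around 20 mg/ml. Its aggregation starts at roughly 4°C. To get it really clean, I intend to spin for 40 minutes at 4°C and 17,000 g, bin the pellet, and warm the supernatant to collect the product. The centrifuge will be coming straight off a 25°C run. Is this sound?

The order is sound, but the cold spin is likely to waste a good deal of product. This protein goes through its transition gradually as the temperature rises. Most can stay in the supernatant at 4°C, yet the pellet takes more as the minutes pass. Even 30 minutes can cost around a third. Warming during the run may explain much of that increase, and your rotor would be warm from the outset.

Let the rotor itself reach 4°C before loading, or swap in one from the refrigerator. Then spin for only 2 minutes at 17,000 g, which can halve the loss compared with 30 minutes. Keep the pellet, because some product ends up there regardless. Stand the supernatant at room temperature for 30 minutes, and collect the ELP with the full 20 minutes at 25°C and 17,000 g.

It is still unknown whether the quick spin leaves more contaminants, so run volume-matched cold fractions on a gel. Bin the pellet only after that, and add spin time only if the supernatant is too dirty.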